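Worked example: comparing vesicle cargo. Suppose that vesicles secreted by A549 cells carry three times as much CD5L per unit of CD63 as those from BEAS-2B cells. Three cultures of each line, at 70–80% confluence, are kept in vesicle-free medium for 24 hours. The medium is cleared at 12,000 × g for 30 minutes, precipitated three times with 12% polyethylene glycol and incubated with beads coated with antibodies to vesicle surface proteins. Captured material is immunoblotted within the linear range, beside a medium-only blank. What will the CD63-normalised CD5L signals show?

I start with the simple expectation: if the captured material represents the vesicles and the blot is linear, dividing CD5L by CD63 cancels differences in yield and returns the threefold ratio.

Could dead cells spoil that? As a rough estimate, five million cells with 2% death, at 200 pg of protein each, could release 20 µg of protein, against perhaps a few micrograms in vesicles. That would matter in a crude precipitate, since polyethylene glycol is not very selective. Here, though, the cultures are subconfluent, the 12,000 × g spin removes cells and large fragments, and the beads select for vesicle surface proteins. If those steps leave about 1% of the debris, I get 0.2 µg, very little of which would be CD5L. To pull a ratio of three down to two, an equal background in both samples would have to match the entire BEAS-2B vesicular CD5L signal. That seems unlikely.

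I also wonder about soluble CD5L, since it is a secreted protein and is present in serum. Vesicle-free medium could still contain it, and some could precipitate. But it would then have to survive immunocapture and washing, and the medium-only blank would expose a substantial contribution from the medium sticking to the beads.

Finally, might the beads fill up? A few micrograms of vesicles is very roughly a billion to ten billion particles, which could approach the capacity of a small bead aliquot. Saturation would limit CD5L and CD63 recovery together, however, because they arrive on the same captured material. Losses over three precipitations should largely cancel for the same reason.

I expect the CD63-normalised CD5L signal to be about three times higher for A549 than for BEAS-2B, with little or nothing in the blank. That reflects enrichment per unit of CD63, which need not equal enrichment per vesicle or per cell.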